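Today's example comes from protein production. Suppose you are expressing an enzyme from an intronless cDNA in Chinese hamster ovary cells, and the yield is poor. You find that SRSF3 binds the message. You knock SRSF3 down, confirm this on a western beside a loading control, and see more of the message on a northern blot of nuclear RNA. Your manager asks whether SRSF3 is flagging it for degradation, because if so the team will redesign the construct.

Before you answer, ask what else left the cell when SRSF3 did. The nuclear exosome relies on adaptors to bring it RNA. One is NEXT, built from RBM7, ZCCHC8 and MTR4, and in HeLa cells all three decline when you deplete SRSF3. Losing MTR4 can by itself raise an intronless RNA about as much as losing SRSF3. So your entire effect could be indirect, binding notwithstanding, and the redesign might achieve nothing.

Does this happen in hamster cells? You must find out, because the evidence is from HeLa blots and the mechanism is unsettled.

First, and above all, widen your western. Probe every sample for SRSF3, the three NEXT proteins, the exosome subunit RRP40 and your loading control. Do likewise if you deplete a partner, since the dependence runs both ways. Second, load dilutions of control lysate, or a feeble antibody will make partial loss look total. Third, if a partner drops, inspect the amount and splicing of its mRNA, remembering that protein can fall while both look normal.

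Fourth, try independent siRNAs, and knock down the relatives SRSF1 and SRSF7, which spare NEXT in HeLa. That addresses specificity, but leaves directness open. Fifth, measure a promoter upstream transcript in your nuclear RNA, with RRP40 knockdown as your positive control. If this ordinary NEXT substrate climbs along with your message, suspect a general failure of decay.

Sixth, put the missing partners back and blot the whole complex again. If extra MTR4 fails to rescue while the other two stay low, you have excluded only MTR4 loss as the sole cause. Seventh, mutate the binding sites in one trial construct and measure decay in undepleted cells. Watch the cytoplasm too, because SRSF3 also helps export.

And what do you tell your manager today? Say that SRSF3 appears to promote turnover, directly or indirectly, and that both routes may operate.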